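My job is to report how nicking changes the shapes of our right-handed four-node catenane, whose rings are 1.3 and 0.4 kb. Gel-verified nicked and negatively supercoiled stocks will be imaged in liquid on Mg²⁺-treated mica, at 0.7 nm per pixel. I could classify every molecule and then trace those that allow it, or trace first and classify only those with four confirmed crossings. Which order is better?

Incomplete nicking would be most people's concern, but the gel covers that.

Tracing first admits molecules according to how spread out they are, which is also what I am measuring. Such a filter takes most from whichever sample bunches most, making the survivors look alike.

I would instinctively put those losses in the supercoiled sample. However, small DNA sheds most of its plectonemic crossings on this surface. The positive writhe from right-handed linking then probably folds the nicked ring, while negative supercoiling holds that fold back. Tracing first would preferentially remove nicked molecules, and I might report that nicking does little.

Under these conditions it is the nicked catenanes that cluster more, so I will classify first. I'll count crossing regions and the branches leaving each, and record open, clustered, taut, bow-tie and unclassified forms. Unlinked plasmids, nicked and supercoiled, will show how much writhe survives in our buffer. Only then will I check topology, using molecules with separated crossings and contour lengths within about 7% of expectation.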